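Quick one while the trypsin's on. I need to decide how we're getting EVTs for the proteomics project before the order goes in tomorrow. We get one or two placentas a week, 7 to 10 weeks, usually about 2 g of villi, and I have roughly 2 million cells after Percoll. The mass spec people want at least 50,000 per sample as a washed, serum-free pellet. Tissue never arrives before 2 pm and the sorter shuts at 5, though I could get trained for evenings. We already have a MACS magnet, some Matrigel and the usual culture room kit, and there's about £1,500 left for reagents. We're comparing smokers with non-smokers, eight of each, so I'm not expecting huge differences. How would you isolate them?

I'd use HLA-G magnetic selection on the day. Your 2 million cells should give roughly 100,000 EVTs, though preps vary, and you avoid Matrigel contamination and culture changes that could swamp a smoking effect. Antibody, beads and columns should fit within £1,500.

Order PE-conjugated anti-HLA-G (MEM-G/9), anti-PE microbeads, Fc block, Hoechst, 20 µm strainers and MS columns, or LS if that's what your magnet takes. Filter at 40 µm, block, and stain for 20 minutes at 4°C in 100 µL PBS with 0.5% BSA and 2 mM EDTA, titrating from 1:50. Wash, add 20 µL beads in 80 µL buffer for 15 minutes, wash again and run over two successive columns.

Check each eluate under the microscope with Hoechst. Large, multinucleated syncytial fragments stain weakly for HLA-G and can co-purify, adding disproportionate protein, and flow may miss them. Pipette them out or, if numerous, trial a 20 µm strainer, checking EVT loss.

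Count, keep an aliquot for flow, then wash three times in plain PBS in low-bind tubes, since BSA will dominate the spectra. Snap-freeze the pellet.

Pilot on two placentas, aiming for about 90% purity. If yield is short, add a second trypsin digest. If purity is low or erratic, get the evening training and sort live HLA-G-positive, CD45-negative cells with a 100 µm nozzle, using that method for all sixteen.

Match the groups for gestation, record fetal sex and run everything in one randomised mass spec batch.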